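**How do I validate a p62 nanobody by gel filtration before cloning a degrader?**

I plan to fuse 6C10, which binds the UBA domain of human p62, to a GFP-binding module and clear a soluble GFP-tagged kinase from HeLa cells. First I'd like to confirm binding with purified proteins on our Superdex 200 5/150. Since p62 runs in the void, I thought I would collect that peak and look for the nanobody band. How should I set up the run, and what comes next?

**Best answer**

Collect the entire run, and use it to check assembly as well as binding. 6C10 breaks up p62 oligomers, so p62 leaves the void and elutes near an assembly-defective mutant. Looking only at the void could persuade you that nothing bound. The oligomers form through PB1, far from the UBA epitope, and nobody knows how the nanobody disrupts them.

This matters for your kinase, because recruited p62 must oligomerize to clear soluble cargo. A 6C10 degrader can clear mitochondria and self-oligomerizing cargo yet fail on soluble and even chemically multimerized cargo. Lost assembly is the likely reason, although the nanobody also blocks ubiquitin binding, which could explain it too.

1. Incubate 12.5 µM p62 with 0–8 molar equivalents of nanobody for 2 h at 4 °C. Include any alternative binders you have.
2. Run 10 µL of each at 0.3 mL/min. Also run binder alone and 50 µM of the PB1 mutant K7A/D69A.
3. Put all the fractions on gels. Compare recovery with the input and look for fragments, to rule out precipitation and proteolysis. Intact p62 eluting later indicates disruption, while binder-bound p62 in the void means large assemblies survive.
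4. Test each candidate degrader on soluble, multimerized, self-oligomerizing and mitochondrial mCherry-GFP reporters. At 72 h, score protein loss and red-only puncta, which appear because lysosomal acid quenches GFP.
5. Include p62 fused directly to your GFP-binding module. It can clear cargo that a disruptive degrader misses. The panel takes several cell lines, but it separates a limitation of the binder from undegradable cargo.
6. Confirm that any clearance is lost in p62 and ATG5 knockouts.

Because your kinase is soluble, first try a binder that preserves both assembly and ubiquitin binding. That isn't a guaranteed fix, so test it on the kinase before committing to the construct.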